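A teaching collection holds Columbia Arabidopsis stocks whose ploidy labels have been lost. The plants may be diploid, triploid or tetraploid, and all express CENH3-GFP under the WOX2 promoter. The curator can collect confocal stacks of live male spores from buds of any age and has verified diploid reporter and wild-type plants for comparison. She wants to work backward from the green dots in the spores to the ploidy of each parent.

Consider a nondividing spore with n chromosomes. Its dot count is approximately D = Ln − M + A. Here L is 1 once the reporter is visible and 0 beforehand, M is the number of dots lost through merging, and A is the autofluorescent contribution.

In tetrads and young spores, A is typically 1, regardless of any transgene, while L is 0. Hence D = 1 for every ploidy, and these easily imaged cells reveal nothing.

At the mid-uninucleate stage, A falls to 0. At the late uninucleate stage, L becomes 1, giving D = n − M, and the decondensed nucleus keeps M small. Mitosis then breaks the relation by producing doublets, followed by diffuse or condensed nuclei.

It follows that she should count enlarged, vacuolate, single-nucleus spores, using full stacks and three replicates of at least 100. Peaks at five, seven to eight, and ten indicate diploid, triploid and tetraploid parents, respectively. Merging adds a downward tail.

Findings differ among laboratories, so she should confirm both transitions by imaging bud series from her two controls identically.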